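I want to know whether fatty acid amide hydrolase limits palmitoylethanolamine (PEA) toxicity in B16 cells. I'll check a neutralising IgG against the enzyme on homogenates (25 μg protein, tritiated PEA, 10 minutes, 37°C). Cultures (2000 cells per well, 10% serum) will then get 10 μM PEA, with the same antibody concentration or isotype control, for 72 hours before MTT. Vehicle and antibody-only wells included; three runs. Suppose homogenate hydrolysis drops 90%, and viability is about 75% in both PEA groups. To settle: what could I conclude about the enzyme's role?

From the B16 cell's side, PEA and the antibody arrive very differently. Within minutes, lipophilic PEA leaves serum albumin, crosses the plasma membrane and reaches fatty acid amide hydrolase on internal membranes, chiefly the endoplasmic reticulum. The roughly 150 kDa IgG stays outside. Over the following hours the cell takes up a little by pinocytosis, but this remains inside endosomes and is recycled or degraded.

To matter, the antibody would have to reach the cytosol and neutralise most of the enzyme, including that newly made during 72 hours of growth. Endosomal escape is far too inefficient for that. The 90% inhibition in homogenates occurs because the membrane barrier has been destroyed. At the MTT reading, both groups have almost certainly been hydrolysing PEA normally throughout.

Nothing can therefore be concluded about whether the enzyme limits toxicity. The results show that PEA lowers the MTT signal by about 25% and that the enzyme accounts for most homogenate hydrolysis under those conditions, but matching viabilities are expected whatever its role. Replace the antibody with a permeant inhibitor such as URB597, or use knockdown, and confirm reduced tritiated PEA hydrolysis in intact cells in 10% serum, early and late in the exposure. Greater toxicity under verified blockade, beyond any effect of blockade alone, would support a protective role.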